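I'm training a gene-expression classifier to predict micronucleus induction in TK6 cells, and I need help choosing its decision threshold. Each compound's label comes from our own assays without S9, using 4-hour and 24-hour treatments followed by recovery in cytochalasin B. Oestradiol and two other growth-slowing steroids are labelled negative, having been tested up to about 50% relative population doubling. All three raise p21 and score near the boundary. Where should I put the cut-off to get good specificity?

Retest those three steroids with a 48-hour exposure before you fit any threshold. Oestradiol can yield micronuclei after two days of treatment when one day plus recovery yields no increase, even at your level of toxicity. Tuning against a mistaken label would teach the classifier to reject real positives.

Run 4-, 23- and 48-hour treatments concurrently with controls for each. Follow every washout with 23 hours in 4.5 µg/mL cytochalasin B, keeping densities below a million cells/mL. Re-establish the 50% relative population doubling concentration for each duration in unblocked cultures.

Relabel a steroid if any arm gives a significant, concentration-related increase beyond historical limits at acceptable toxicity, ideally over three experiments, and store the exposure time with the label. Retain a negative label only when all arms are valid and negative. Raised p21 is grounds for doubting the schedule, but cannot justify relabelling.

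Little evidence exists beyond oestradiol, so let each steroid's own result decide. Leave all three out of training meanwhile, then choose the cut-off by cross-validation on the verified labels.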